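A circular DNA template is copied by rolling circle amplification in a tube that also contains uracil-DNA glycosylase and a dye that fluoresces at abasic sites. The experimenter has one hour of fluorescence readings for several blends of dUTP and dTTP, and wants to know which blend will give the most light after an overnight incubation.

**Can these readings identify the best overnight blend?**

No. High dUTP fractions lead for roughly 100 minutes, whereas fractions under about 2% tend to finish brighter.

**What should be run instead?**

Hold dUTP plus dTTP constant, and make dUTP 0, 0.5, 1, 2, 10 and 100% of that total. Record all night, subtract the zero control and rank the final values.

**Why not just adopt 1%?**

It is a sensible starting point, but the evidence is narrow. Each new template, enzyme or dye needs its own full-length titration.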